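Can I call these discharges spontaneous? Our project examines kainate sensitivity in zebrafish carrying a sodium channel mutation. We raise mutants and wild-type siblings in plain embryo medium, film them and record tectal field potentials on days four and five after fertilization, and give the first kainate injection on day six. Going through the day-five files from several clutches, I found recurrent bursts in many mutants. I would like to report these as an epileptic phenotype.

Bursts like these appear when many neurons fire together, either because a convulsant is driving them or because the network generates seizures itself. The two are hard to separate after a kainate injection, since larvae can retain most of the drug for days. In that situation, you need tissue levels at the time of recording before claiming spontaneity.

Your files come from day five, and the first injection is on day six. These animals had no kainate to retain, so you can analyze them as ordinary baseline recordings without a drug assay.

1. Code the files so that the scorer cannot tell the genotype. Use the same settling period and recording length for every fish.
2. Define a discharge by fixed amplitude and duration criteria. Exclude movement artifacts and electrical interference by the same rules in both groups.
3. Calculate each larva's event rate as the number of discharges divided by usable recording time. Also report event duration and the proportion of larvae affected.
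4. Calculate power from 1 to 60 Hz and divide it by the mean for wild-type siblings of the same age, recorded under the same conditions.
5. Compare genotypes using the larva as the unit, accounting for clutch, and give effect sizes with confidence intervals. Many bursts from one fish still represent only one animal.
6. Score the videos separately, since movement and electrical activity need not agree. If ordinary tracking shows little, close-up filming of tails in methylcellulose can reveal small twitches.

If the mutants show recurrent epileptiform discharges clearly in excess of their siblings, call them spontaneous and report them as evidence of an epileptic phenotype. State in your methods that these recordings preceded all injections.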